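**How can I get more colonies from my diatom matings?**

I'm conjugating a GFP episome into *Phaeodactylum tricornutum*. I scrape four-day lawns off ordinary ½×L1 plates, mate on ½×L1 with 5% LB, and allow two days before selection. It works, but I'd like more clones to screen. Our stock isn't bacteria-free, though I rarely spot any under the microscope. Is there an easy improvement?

**Best answer:** Most people save LB for the mating plate, fearing it will only feed bacteria, but that sacrifices about half the colonies per mating. Grow your lawns on your 5% LB mating agar too, for four days in the light at 18°C. You should collect around double the diatoms and, after adjusting to 5 × 10⁸ cells/mL, still get around double the exconjugants. A low bacterial background like yours is fine, provided you look for overgrowth before harvesting. The evidence is slim, so try both media once using equal cell numbers.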